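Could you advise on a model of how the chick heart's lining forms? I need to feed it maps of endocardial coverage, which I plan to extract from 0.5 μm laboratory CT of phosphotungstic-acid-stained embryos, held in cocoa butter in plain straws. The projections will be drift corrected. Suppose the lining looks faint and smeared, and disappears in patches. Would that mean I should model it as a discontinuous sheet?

Those patches would not establish real gaps. Scanning in a bare straw can blur the endocardium, weaken its signal and worsen membrane collapse, and drift correction cannot reverse deformation.

Wrap the straws in three layers of aluminised Mylar, about 120 μm total, set the exposure afterwards and retain drift correction. Compare sharpness and signal on two spares, wrapped and bare at identical settings, in opposite orders.

Shrinkage and lumen collapse will remain, so take the model's geometry from confocal images made before CT preparation. Include only gaps that those images support.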